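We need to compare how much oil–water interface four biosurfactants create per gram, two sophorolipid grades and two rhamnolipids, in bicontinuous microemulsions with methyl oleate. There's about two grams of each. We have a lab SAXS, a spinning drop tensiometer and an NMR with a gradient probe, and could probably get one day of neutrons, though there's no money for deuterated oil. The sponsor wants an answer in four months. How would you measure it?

I'd use SANS with D2O and ordinary methyl oleate, which gives excellent contrast without deuterated oil. Request the day now, and prepare in house.

1. Spend six weeks finding single-phase formulations at equal oil and water volumes. Scan salinity and cosurfactant in 0.5–1 mL samples, starting near 15% surfactant and diluting to the phase boundary. Budget a gram of each, and use the tensiometer to locate the tension minimum.
2. Keep temperature, pH and cosurfactant as similar as possible, and recheck boundaries in D2O. Measure active content, and note the lactone/acid and mono/di-rhamnolipid ratios.
3. Confirm bicontinuity by diffusion NMR. Both oil and water should diffuse at a substantial fraction of their neat rates.
4. Measure three or four concentrations of each in 1 mm cells, over about 0.005–0.5 Å⁻¹. Fit the peak with Teubner–Strey for the spacing d. Fit the Porod constant P with background B and roughness σ, then calculate S/V = πφ(1−φ)P/Q, where Q is the invariant and φ the water fraction.
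5. Bulky sugar headgroups probably add high-q scattering, which can inflate Porod areas unequally. Check that q⁴exp(q²σ²)(I − B) has a plateau, which salt-free, charged di-rhamnolipid may lack. Compare with the geometric estimate S/V ≈ 14φ(1−φ)/d. If any plateau is missing or Porod areas run well above this, rank all four by the estimate. Label either area as apparent.
6. Plot S/V against grams of active surfactant per mL. The slope gives area per gram, largely removing dissolved surfactant's effect. Cosurfactant adds area too, so hold its ratio fixed and report it.

If neutrons fall through, rank them by SAXS spacing, since area scales roughly inversely with spacing at fixed φ. Avoid SAXS Porod areas, because the sugar headgroups complicate the contrast.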